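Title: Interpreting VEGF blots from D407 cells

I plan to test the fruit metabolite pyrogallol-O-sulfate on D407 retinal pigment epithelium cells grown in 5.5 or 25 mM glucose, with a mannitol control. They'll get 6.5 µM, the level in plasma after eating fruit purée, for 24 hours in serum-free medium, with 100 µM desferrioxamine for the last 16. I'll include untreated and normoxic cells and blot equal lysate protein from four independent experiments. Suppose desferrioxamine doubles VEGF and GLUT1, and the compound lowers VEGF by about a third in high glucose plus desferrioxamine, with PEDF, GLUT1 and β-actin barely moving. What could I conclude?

I'd first check whether the compound could simply weaken the stimulus. At 6.5 µM against 100 µM desferrioxamine, even one-to-one interference would leave over 90% of the chelator, far exceeding the iron in serum-free medium. GLUT1 also stays induced despite eight hours of pretreatment, so that explanation is unlikely.

Glucose could run low. Roughly, a million cells might consume 5 to 10 µmol daily, against 11 µmol in 2 mL of your low-glucose medium. However, the high-glucose wells hold 50 µmol, so your key comparison is safe. Check the spent medium before claiming glucose specificity.

VEGF is also exported within roughly an hour or two, so lysate captures only a small part of 16 hours' output. Faster export could shrink that pool, although reduced production is the simpler explanation, and steady PEDF argues against a general secretion change.

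You could conclude that pyrogallol-O-sulfate, held at a dietary plasma concentration, lowers cell-associated VEGF in D407 cells under high glucose and chemical hypoxia. Going from twice baseline to about 1.3 times removes roughly two-thirds of the induced rise, apparently without general suppression of the HIF response. An ELISA on the medium would establish whether VEGF release falls too.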